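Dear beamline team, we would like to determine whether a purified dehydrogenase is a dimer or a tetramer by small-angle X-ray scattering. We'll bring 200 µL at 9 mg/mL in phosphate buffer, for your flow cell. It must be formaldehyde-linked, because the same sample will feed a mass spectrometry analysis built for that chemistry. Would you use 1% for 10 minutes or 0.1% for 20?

Dear colleagues, you will be judging particle mass after adding a linking agent to a crowd of freely moving particles. Under those conditions, passing encounters can become lasting attachments. Microscopists meet this with suspended nerve terminals, which clump even during brief, cold formaldehyde fixation, probably because the linking cannot be fully stopped.

Your enzyme molecules could gather likewise. Large particles dominate low-angle scattering, so a partly aggregated dimer might pass for a tetramer.

Please use 0.1% (33 mM). Although 1% is standard for cells, it can aggregate purified proteins and disrupt assemblies within 10 minutes, while 0.1% largely preserves their curves for about 20. Quench at 10-20 minutes with 500 mM Tris, pH 8, since longer exposure causes changes even at this dose, and expect severalfold fewer identified links. If you need more, adapt the analysis to BS³ at 1-10 mM before raising the formaldehyde. Bring untreated protein and matched buffers, so that we can reject any condition that adds intensity below q ≈ 0.5 nm⁻¹.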